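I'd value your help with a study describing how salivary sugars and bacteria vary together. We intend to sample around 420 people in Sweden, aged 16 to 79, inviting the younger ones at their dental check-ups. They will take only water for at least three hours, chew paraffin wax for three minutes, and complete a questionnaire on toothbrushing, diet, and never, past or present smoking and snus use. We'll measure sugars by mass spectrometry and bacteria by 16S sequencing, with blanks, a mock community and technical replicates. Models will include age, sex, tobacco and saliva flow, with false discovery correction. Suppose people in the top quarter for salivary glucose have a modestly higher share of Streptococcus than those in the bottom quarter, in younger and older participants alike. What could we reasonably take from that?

Your paraffin does more than stimulate saliva: chewing dilutes solutes and dislodges plaque and mucosal bacteria. It supplies no sugar, however, everyone chews for the same time, and you adjust for flow. Differences in chewing would have to shift both glucose and Streptococcus substantially beyond that adjustment, which seems unlikely.

The collection tube also holds living bacteria that keep consuming glucose until chilled or quenched, so prompt, uniform freezing matters. But faster consumption in Streptococcus-rich samples would tend to weaken a positive association. Creating one would require handling differences that moved both measurements together in both age groups, and nothing you describe suggests that.

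I also considered the questionnaire, since teenagers at a dental visit may underreport smoking or snus. To explain your result, concealed use would need to be fairly common, unevenly distributed between glucose quarters and strongly related to Streptococcus. Some residual confounding is possible, but finding the same pattern in older adults, who have less reason to conceal use, makes it a poor main explanation.

You could reasonably conclude that, in this population, higher glucose in stimulated saliva after at least three hours without food is modestly associated with a greater relative abundance of Streptococcus across ages, assuming it holds in your adjusted, corrected models. That fits the sugar-fermenting habits of the genus and answers your descriptive question. It doesn't establish which influences which, that absolute streptococcal numbers are higher, or that these people eat more sugar or have more caries.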